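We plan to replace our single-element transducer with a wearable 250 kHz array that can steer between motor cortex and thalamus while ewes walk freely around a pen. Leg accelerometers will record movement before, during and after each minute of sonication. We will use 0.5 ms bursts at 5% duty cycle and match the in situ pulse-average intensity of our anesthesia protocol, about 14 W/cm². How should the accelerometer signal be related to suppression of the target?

Start from what moves the sensor:

Recorded change = neural effect + reaction to sonication + background variation.

Subtracting a no-ultrasound session accounts for background but leaves the reaction, which occurs only with the beam on. Anesthesia hides that term. Awake, most ewes shake their heads or move abruptly at such intensities, even at 5% duty cycle. The neural term is small, roughly a 5% fall in contralateral calf electromyography (EMG) amplitude, so the reaction must be removed before recording.

1. Estimate in situ pulse-average intensity as 0.256 times the free-water value for sheep skull at 250 kHz.
2. Sonicate each ewe for about ten seconds.
3. Lower the intensity and repeat until she stays undisturbed.

Most settle near 5 W/cm², or about 20 W/cm² in water, and motor suppression remains detectable there. That figure is only a starting estimate for a new array, so check both steering positions. Step counts do not change with this suppression, and accelerometers may miss it. Add bilateral EMG and record at each ewe's own tolerated setting.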